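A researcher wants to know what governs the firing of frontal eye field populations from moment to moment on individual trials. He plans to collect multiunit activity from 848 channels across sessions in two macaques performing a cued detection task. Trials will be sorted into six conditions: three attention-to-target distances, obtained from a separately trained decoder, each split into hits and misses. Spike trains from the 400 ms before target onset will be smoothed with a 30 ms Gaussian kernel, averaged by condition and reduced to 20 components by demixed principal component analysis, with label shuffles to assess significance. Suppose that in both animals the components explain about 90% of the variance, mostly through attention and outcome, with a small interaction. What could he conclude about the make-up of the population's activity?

Tying components to task variables could leave activity unexplained, but capturing 90% shows that little of the input was missed. What matters is that this input consisted of six condition averages. Averaging removes most trial-to-trial fluctuation, including spiking noise and shared changes unrelated to the labels, and these may dominate individual trials. Label shuffles do not restore that variance. He would need to project held-out, simultaneously recorded trials onto the components and measure how much they explain, which will probably be far less.

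He can conclude that attention and outcome account, largely additively, for most of the condition-averaged activity. He cannot conclude that they govern most moment-to-moment firing.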